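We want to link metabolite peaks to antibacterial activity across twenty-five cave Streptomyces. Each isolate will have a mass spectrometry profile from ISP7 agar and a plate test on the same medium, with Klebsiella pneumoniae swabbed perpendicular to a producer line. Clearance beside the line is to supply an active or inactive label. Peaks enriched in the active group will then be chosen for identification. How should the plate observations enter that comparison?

Assign each label from the entire streak, compared with an identically inoculated ISP7 control carrying an inactive isolate. The reason follows from what a streak measures.

The swab lays cells over a range of distances x from the producer. After incubation, growth T(x) reflects the conditions at each distance, while control growth C(x) shows what the same inoculum does without inhibition. An isolate is active when T is clearly below C over some interval.

The edge gap is merely the first distance at which growth appears. It stands in for the whole curve only when inhibition forms a single zone beginning at x = 0. On ISP7 that condition fails for some cave Streptomyces: K. pneumoniae grows near them and is partly or completely inhibited farther out. A gap of zero thus fits both an inactive isolate and an active one.

Confusing the two puts an active producer's metabolites in the inactive group, which weakens the association you are seeking. Record the start, end and completeness of each inhibited interval, label isolates active wherever that interval lies, and run the peak comparison on those labels.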